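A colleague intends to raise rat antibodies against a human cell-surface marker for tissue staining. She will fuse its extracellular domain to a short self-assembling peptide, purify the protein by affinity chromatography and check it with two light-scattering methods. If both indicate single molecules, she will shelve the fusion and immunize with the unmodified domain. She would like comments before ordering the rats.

I would remove the shelving rule. Agreement between sizing methods does not exclude better immunogenicity. A β-annulus fusion of one viral receptor-binding domain appears chiefly monomeric by both, yet substantially improves mouse antibody responses. Extending that lesson to her marker in rats is an untested step that costs another group.

Provided the fusion is pure, soluble and folded, she should inject it without further size fractionation, alongside unmodified domain matched in preparation, endotoxin, dose and adjuvant. She should compare titers after both prime and boost, and shelve it only if those exclude a useful improvement.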